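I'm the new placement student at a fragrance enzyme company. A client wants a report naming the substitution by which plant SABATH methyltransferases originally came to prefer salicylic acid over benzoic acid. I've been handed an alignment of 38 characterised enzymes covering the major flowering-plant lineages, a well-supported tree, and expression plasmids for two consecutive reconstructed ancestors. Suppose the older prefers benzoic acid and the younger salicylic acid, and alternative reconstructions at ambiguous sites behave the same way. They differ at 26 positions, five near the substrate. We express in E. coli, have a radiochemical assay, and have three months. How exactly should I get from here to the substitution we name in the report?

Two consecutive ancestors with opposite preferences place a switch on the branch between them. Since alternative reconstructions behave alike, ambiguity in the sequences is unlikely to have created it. So far this assumes that the 26 differences are a true record of that branch. Agreement in phenotype does not guarantee it, since different sequences can produce the same preference. The client is asking when a change happened as well as what it does, and the radiochemical assay answers only the second question.

How secure is the dating? Thirty-eight characterised enzymes leave each major lineage thinly represented. Several later, independent gains of one residue could then look like a single inheritance, even on a correct tree. Such a residue might work perfectly in the older ancestor despite never having arisen there. Whether this affects any of the five nearby sites cannot be inferred from the plasmids. It requires seeing which residues the missing relatives carry, and uncharacterised sequences serve for that.

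First collect homologs densely within every lineage, with close outgroups, and re-estimate the tree and ancestors. Then mutate the revised older ancestor at the newly listed sites, nearest the substrate first, and compare activity on both acids. Because convergence could mislead, name an effective substitution only if the expanded tree supports its origin on that branch.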